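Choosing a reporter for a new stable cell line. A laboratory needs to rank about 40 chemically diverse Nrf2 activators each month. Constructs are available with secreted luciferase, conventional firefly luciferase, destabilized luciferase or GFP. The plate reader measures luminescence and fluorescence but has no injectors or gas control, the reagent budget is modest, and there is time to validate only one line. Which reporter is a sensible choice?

I would choose conventional firefly luciferase with a glow reagent. It is sensitive, needs no injectors or gas control, and accumulates enough signal overnight to detect both fast and slow activators.

Start with about 10,000 cells per well in white 96-well plates, dose the next day, and read after 16 to 18 hours. Eight threefold dilutions in duplicate will fit 40 compounds on about ten plates. Keep DMSO constant at 0.1 to 0.3%, and include a sulforaphane curve up to about 20 micromolar on each plate. Removing some medium before adding reagent cuts the cost. Choose your line for fold induction and reproducibility rather than brightness.

State the read time with each ranking, since slow activators may keep gaining apparent potency after fast ones have settled. During validation, run full curves for a few diverse compounds at about 8 and 24 hours. If their relative potencies change, compare your leads at both times.

Many Nrf2 activators are toxic at higher doses, so take a compatible fluorescent viability reading before lysis. Some compounds also inhibit or stabilize luciferase, so confirm leading hits by NQO1 or HMOX1 qPCR.

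Secreted luciferase is better if you need repeated samples from the same wells, and destabilized luciferase suits kinetics but gives less signal and makes timing more critical. GFP avoids substrate costs, but its narrower window and interference from fluorescent compounds make it a poor fit here.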